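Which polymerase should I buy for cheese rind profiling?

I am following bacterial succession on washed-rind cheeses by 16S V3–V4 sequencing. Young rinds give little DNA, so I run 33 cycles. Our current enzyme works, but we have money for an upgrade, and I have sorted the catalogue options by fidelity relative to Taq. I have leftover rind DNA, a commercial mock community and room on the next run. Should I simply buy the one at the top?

Your reads come from many related templates being copied in one tube. Sometimes the polymerase inserts a wrong base. Sometimes it leaves a strand unfinished, and that strand later primes on another species' template, producing a chimera. Catalogue fidelity describes only the first process, and an enzyme with half the base errors can make several times more chimeras. Denoising cuts base errors roughly tenfold, while chimera callers let many hybrids through, so buy on measured chimera formation.

1. Shortlist AccuPrime and KAPA HiFi, which tend to make few chimeras. KAPA holds up well at high cycle numbers but can give low yields and plenty of primer dimers.
2. Amplify the mock and typical rind extracts with your current enzyme and each candidate, at 33 cycles and at lower numbers such as 25 and 29. Record yields and sequence the products.
3. Generate every possible two-parent chimera from the mock's known sequences. Flag reads at least three bases closer to a chimera than to any single reference. The chimera percentage is 100 × flagged reads / total reads. This is the comparison that matters most.
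4. Calculate base errors on the unflagged reads, before and after denoising.
5. Run your usual chimera caller on the same mock reads and see what fraction of the flagged ones it catches. A small percentage removed may just mean poor detection.
6. Decide on chimeras, denoised errors and usable yield. Use the fewest cycles that give enough library, because both artefacts build up with cycling, and set a new quality baseline if you change anything.

The shortlist rests on narrow evidence for V4 that does not separate enzymes from their buffers and cycling conditions. The gaps may differ with your amplicon and real rinds, and another formulation sold under the same brand needs its own test.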